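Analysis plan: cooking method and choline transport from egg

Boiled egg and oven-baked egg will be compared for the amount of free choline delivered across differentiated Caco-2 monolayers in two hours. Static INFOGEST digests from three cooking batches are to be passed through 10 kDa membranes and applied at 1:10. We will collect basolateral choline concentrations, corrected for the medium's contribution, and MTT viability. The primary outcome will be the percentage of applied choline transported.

We will substitute 3 kDa membranes, retain 1:10 and verify choline recovery across the filter. The proposed 10 kDa preparation reduces transepithelial resistance in 2–4 hours while MTT generally stays acceptable, so leakage could inflate the outcome. Because laboratories disagree in their results and some foods fail even at 3 kDa, every egg digest will be checked on our cells. Resistance at 60 and 120 minutes will be divided by baseline, then by the corresponding medium-control ratio. Only digests reaching 80% of control for both readings and for viability will enter the analysis.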